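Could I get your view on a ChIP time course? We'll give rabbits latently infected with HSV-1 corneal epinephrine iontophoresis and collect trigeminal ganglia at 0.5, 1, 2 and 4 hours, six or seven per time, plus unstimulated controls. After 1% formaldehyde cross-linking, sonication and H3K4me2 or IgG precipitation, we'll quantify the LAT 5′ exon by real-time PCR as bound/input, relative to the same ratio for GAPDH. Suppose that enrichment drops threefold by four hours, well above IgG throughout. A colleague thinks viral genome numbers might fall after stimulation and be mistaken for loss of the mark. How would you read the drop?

Let me think about what fewer genomes would do. If a ganglion lost half its viral DNA, both the bound and input signals would halve, leaving their ratio unchanged. That also takes care of differences in latent load between rabbits. To fool you, the marked genomes would have to disappear selectively, roughly two-thirds of them within four hours, which is very unlikely in latently infected neurons. Your input values would show any large overall loss anyway. GAPDH corrects for precipitation efficiency, and you remain well above IgG, so background isn't driving this. I'd read it as a real, roughly threefold reduction in H3K4me2 per viral genome at the LAT 5′ exon.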